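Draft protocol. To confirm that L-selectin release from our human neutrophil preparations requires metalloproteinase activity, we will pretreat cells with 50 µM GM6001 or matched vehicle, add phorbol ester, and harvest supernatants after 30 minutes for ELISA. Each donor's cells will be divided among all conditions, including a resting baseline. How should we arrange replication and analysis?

Comments. Donor variation is manageable because each donor supplies their own controls. The design does rely on a drug to reveal an enzyme's role, which misleads if the reaction can persist despite treatment. For unknown reasons, ADAM17-dependent FAS release from resting smooth muscle largely survives GM6001 over several days, so that question needs stable knockdown.

Your assay lacks that prolonged, constitutive collection. It measures a half-hour stimulated burst, which this inhibitor is well established to block, so budget replicates for the drug comparison alone.

1. Start with at least three donors, using duplicate tubes per condition.
2. Average the duplicates and subtract each donor's resting baseline.
3. Compare drug with vehicle within donors, and report mean inhibition with its confidence interval.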